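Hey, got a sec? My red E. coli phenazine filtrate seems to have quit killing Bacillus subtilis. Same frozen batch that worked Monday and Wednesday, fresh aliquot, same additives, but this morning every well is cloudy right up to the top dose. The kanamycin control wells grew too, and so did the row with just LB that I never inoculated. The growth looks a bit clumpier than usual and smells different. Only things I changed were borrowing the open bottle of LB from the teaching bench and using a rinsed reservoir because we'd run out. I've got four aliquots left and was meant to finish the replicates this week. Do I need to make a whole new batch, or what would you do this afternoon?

Don't make a new batch yet. Growth in uninoculated LB means contamination, most likely from the borrowed bottle or else the reservoir, so this plate says nothing about your filtrate.

This afternoon, I'd do the following:

- Repeat with unopened LB, a fresh plate and one aliquot, keeping the kanamycin and blank controls. Pipette from a sterile tube or Petri dish.
- Use Bacillus that never touched that LB. If there isn't any, restreak from stock and run tomorrow.
- Incubate some borrowed LB alone, and some clean LB swirled in the reservoir, to find the culprit.

If the controls behave and killing returns, count that as a replicate and finish with your three remaining aliquots. Only remake the filtrate if it fails on a clean plate.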